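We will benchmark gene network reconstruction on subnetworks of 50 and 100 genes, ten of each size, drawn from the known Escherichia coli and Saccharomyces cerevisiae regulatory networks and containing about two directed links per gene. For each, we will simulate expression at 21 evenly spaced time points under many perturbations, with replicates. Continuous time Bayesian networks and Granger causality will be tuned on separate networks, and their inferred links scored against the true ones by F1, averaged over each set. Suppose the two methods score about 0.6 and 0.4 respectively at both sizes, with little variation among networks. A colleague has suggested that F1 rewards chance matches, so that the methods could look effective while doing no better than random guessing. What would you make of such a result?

Both methods would be performing far better than random guessing, and continuous time Bayesian networks would be clearly the better of the two on this benchmark.

F1 does give credit for chance matches, but the amount depends on how dense the true network is, and these networks are sparse. With 50 genes there are 2,450 possible directed links, excluding self-links, of which about 100 are real. With 100 genes there are 9,900, of which about 200 are real. A random guess therefore has an expected precision of roughly 4% or 2%, however many links it proposes. Guessing the correct number of links gives an F1 of about 0.04 or 0.02. Even declaring every possible link, which makes recall perfect, raises that only to about 0.08 or 0.04.

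The weaker score of 0.4 is thus roughly five to ten times the best that random guessing can be expected to achieve. For chance alone to reach it, about a quarter of all possible links would have to be real. Both methods also face the same networks and the same baseline, so chance matches cannot account for a gap of 0.2.

Tuning on separate networks guards against inflated scores, and the small variation across ten networks at each size makes a lucky selection implausible. The result can be reported as substantial recovery of network structure from these simulated time courses, with a consistent advantage over Granger causality.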